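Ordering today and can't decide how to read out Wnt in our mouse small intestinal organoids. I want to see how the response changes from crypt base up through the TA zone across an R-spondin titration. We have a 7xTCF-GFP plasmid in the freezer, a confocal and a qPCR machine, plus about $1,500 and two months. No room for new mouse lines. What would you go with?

I'd order HCR RNA-FISH for Axin2 and Lgr5 and image whole mounts on your confocal. Axin2 reports Wnt response into the TA zone, while Lgr5 marks the base. Two probe sets, amplifiers and buffers should fit your budget, but confirm the price and lead time today. Ask for 20 or more probe pairs per gene, and put Axin2 in far red, since it's modestly expressed and the lumen autofluoresces.

Leave the 7xTCF-GFP in the freezer. A stable line could take most of your two months, expression is often mosaic, and GFP persists as cells leave the base, blurring your gradient. It's mainly worth the effort for live imaging.

Grow organoids for two or three days in normal ENR, then wash and switch to 0, 10, 50, 150, 500 and 1,000 ng/ml R-spondin from one lot. Fix at 24 hours, before crypt loss at low doses confounds position. Include 2 µM IWP-2 without R-spondin as your floor and 5 to 10 µM CHIR99021 as your ceiling. Remove the Matrigel in the cold, fix in 4% PFA for 30 to 60 minutes, and coat tips and tubes with BSA so you don't lose the organoids to the plastic.

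Image 15 to 20 crypts per dose across separate organoids, in each of three passages, and plot Axin2 against cell position from the base. Locate the base by shape and Paneth cells, because Lgr5 itself falls with dose.

While the probes ship, run Axin2 and Lgr5 qPCR across the titration to pick the four most informative doses. If whole-mount signal is still weak after two tries, move to sections. RNAscope on sections is the better first choice if a neighbouring lab already has the kit, but buying it all could exhaust your budget.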